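This method is for measuring dosage compensation or autoregulation in early embryos by removing one gene copy with a chromosomal deficiency. Crossing in only one direction hides how much the answer can depend on which parent supplies the deficiency. For the zygotic gene snail in early Drosophila embryos, with a deficiency of about 30 genes kept over a balancer, the one-copy to two-copy mRNA ratio is roughly 0.25 higher with deficiency mothers than with deficiency fathers, in both wild type and an enhancer mutant. That is half the distance between no compensation and full compensation, enough to change a conclusion from absent to partial, or from partial to complete.

The genotype of the deficiency-stock mothers probably raises expression in their embryos. One possible source is their reduced dose of neighboring oogenesis genes, but the balancer or stock background could be responsible instead.

Run the cross in both directions. Cross deficiency fathers to mothers of the same genotype as those producing the two-copy controls. Stain stage-matched embryos from both directions together with those controls and with genotyped two-copy siblings from the wild-type crosses, which reveal whether expression also shifts without the loss of a copy. For each direction, calculate R, the mean one-copy signal divided by the mean two-copy signal. An R of 0.5 means no compensation, and the fraction of lost expression recovered is 2R − 1.

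If the ratios agree within the precision you need, use either direction. If they differ, report both and take the maternally matched, paternal-deficiency ratio as your first working estimate. Verify it with a precise deletion when your conclusion depends on its value, and test mothers carrying only the balancer to help locate the source of the shift.

One way to check the assay is an allele that makes mRNA but no functional protein, which should give about 0.5 if compensation requires feedback. Passing this check does not show that other genotypes are free of the shift.

A single, consistent direction can be enough when you only need the difference between genotypes. For snail, the gap in R between wild type and an enhancer mutant with impaired compensation stays about the same in either direction, even though both ratios move.

With other genes, deficiencies or stages, include the reciprocal cross as a cheap precaution, starting with wild type and one key mutant before repeating a large panel. Whenever you intend to say how much compensation occurs, cross in both directions by default.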